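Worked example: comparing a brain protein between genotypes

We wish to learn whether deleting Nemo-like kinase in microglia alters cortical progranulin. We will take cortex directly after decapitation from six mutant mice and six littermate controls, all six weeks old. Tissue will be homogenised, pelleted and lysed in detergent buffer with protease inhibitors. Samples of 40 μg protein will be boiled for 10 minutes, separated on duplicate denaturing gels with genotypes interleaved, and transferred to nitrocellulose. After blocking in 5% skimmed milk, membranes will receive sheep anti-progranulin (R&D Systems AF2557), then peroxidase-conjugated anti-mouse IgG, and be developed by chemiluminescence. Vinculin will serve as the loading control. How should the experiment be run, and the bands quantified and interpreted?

The primary antibody is sheep IgG, which an anti-mouse secondary will not usefully detect. Progranulin would be missed, and bands near 50 and 25 kDa would probably be endogenous mouse IgG from blood in the unperfused cortex. A mouse anti-vinculin antibody would still work, giving false reassurance.

Use peroxidase-conjugated anti-sheep IgG with minimal mouse cross-reactivity, and detect vinculin with its own matching secondary. Identify progranulin at roughly 70–90 kDa, ideally beside Grn-null lysate to distinguish off-target bands. Divide unsaturated, background-subtracted signals by vinculin, average the duplicates, and compare six values per genotype. Only with the corrected secondary will a difference indicate altered total cortical progranulin.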